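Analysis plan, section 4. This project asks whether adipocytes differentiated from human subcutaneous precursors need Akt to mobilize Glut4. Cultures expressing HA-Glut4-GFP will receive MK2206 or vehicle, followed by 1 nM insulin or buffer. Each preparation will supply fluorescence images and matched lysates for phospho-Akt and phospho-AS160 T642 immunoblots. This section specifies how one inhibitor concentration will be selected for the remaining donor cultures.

The images arise from antibody binding to exposed HA on unpermeabilized cells, so background-corrected HA/GFP reports surface Glut4. The T642 signal comes from one upstream site, which can stay substantially phosphorylated after translocation has ceased. Requiring its disappearance could therefore select an excessive concentration, and blots will document Akt engagement only.

We will test half-log increments from 0.01 to 10 µM, imaging about 50 cells per condition in at least three experiments. For each concentration, we will calculate:

R = (insulin with drug − drug alone) / (insulin with vehicle − vehicle alone).

The lowest concentration with R at or below 0.10 will be accepted, provided that inhibitor-resistant Akt2-W80A, expressed near endogenous levels, restores normal translocation there and changes nothing without drug. Failed rescue above 1 µM will be treated as possible inhibition of the mutant or off-target activity.

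This approach rests on one mouse line, and findings elsewhere are mixed. We will therefore plot R against T642 signal to check whether they diverge in human cells.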